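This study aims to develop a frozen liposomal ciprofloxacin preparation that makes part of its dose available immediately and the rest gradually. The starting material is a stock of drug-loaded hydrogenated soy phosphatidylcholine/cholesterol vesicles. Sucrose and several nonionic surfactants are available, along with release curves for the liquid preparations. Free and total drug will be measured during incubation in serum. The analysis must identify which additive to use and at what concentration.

Use polysorbate 20 or Brij 30, and select the concentration from thawed samples, scoring burst and release rate separately. The liquid curves cannot guide this choice, because most leakage happens during freeze-thaw and some surfactants fail on freezing. Polysorbate 80 agglomerates the lipid despite sucrose, as do sorbitan monolaurate, sorbitan monooleate, and poloxamers L44 and L62.

1. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose, about 4:1 sucrose to lipid by weight. Halving that ratio risks clouding after thawing.
2. Prepare polysorbate 20 at 0.05%, 0.1%, and 0.2%, expecting bursts from about a tenth to a third of the dose. Brij 30 at 0.05–0.3% frees up to about a fifth and enlarges the vesicles. Include unfrozen and surfactant-free frozen controls.
3. Mix, equilibrate for thirty minutes, and freeze 1 mL aliquots in liquid nitrogen.
4. Thaw at room temperature and vortex. Inspect immediately and after thirty minutes, excluding samples with deposits or rising turbidity. Size growth alone may reflect crystals stretching the vesicles, which cryo-electron microscopy can confirm.
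5. Assay promptly in 50% serum at 37°C, since leaked drug can crystallize within a day at pH 6.
6. Report percent free drug at time zero, R0, as the burst. With the thirty-minute value, R30, calculate release of encapsulated drug as 100 × (R30 − R0)/(100 − R0). Expect roughly half the unfrozen value, or somewhat more with Brij 30, because internal crystallization lowers the dissolved concentration driving release.
7. Overlay each curve on B + (1 − B/100) × F(t), where B is the burst percentage and F(t) is percent release from the surfactant-free frozen control. Agreement indicates that only the burst changed.

Advance the acceptable formulation closest to the target burst. These expectations rest on limited in vitro evidence from one formulation, so replicate the pilot and rescreen after any change of surfactant, lipid, or drug.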